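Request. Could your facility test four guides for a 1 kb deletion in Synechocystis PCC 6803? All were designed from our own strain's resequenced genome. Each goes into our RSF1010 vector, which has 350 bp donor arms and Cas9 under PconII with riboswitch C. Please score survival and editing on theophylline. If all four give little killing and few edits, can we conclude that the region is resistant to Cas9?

Reply. Mismatches between substrains would normally be our first thought, but you designed against your own sequence.

What stands out is that all four tests depend on one supply of enzyme, built from low-output parts. When a shared component is limiting, everything downstream of it looks bad, and agreement among the tests only repeats the one limitation.

Your shared component is the Cas9 cassette. PconII designs edit inefficiently, probably because they provide too little nuclease for a cell with about twenty chromosomes. Riboswitch C doesn't even buy tightness in return, being both weak and leaky. Four failures therefore wouldn't show that the region is resistant, and you might abandon usable guides.

We suggest testing them with a strong promoter and a tight switch: Ptrc, its 5′ UTR, the constant region and riboswitch B, ahead of untagged Cas9. This has been tried at only a few loci, but it's the best-supported starting point. For each guide, we'd suspend three fresh transformants to an OD730 of 0.2 and plate fivefold dilutions with and without 0.25 mM theophylline, beside a control lacking Cas9 expression. Little killing with few edits would then point to a weak guide or escape mutations, whereas little killing with many edits would suggest editing before induction. Please also include PnrsB driving LVA-tagged MazF, so that we can cure successful clones on nickel and return them plasmid-free.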